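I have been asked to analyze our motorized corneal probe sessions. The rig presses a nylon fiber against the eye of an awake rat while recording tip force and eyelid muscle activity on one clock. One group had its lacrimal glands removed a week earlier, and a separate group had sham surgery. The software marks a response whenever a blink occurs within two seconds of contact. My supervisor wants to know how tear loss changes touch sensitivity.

What falls inside those two seconds? The probe holds for one, so the window covers both pressing and withdrawal. A recently tear-deprived eye may respond poorly to pressure yet blink readily as the fiber leaves. The software could therefore call a less responsive eye hypersensitive.

I will take contact and separation from each force trace, checking some against video. A blink starting between them is a pressure response, even if it knocks the fiber away. A new blink just after separation is a release response. Half a second is an untested window that I should settle on blinded pilot recordings.

My sensitivity score will be the percentage of valid presses with a pressure response. Beside it go the percentage with only a release response and the sum of the two. Equally long stretches without stimulation will show how much spontaneous blinking contributes.

Evidence for this reversal is limited, so I need to see whether our rig produces release blinks at all. If the pressure score falls while the sum rises, I will report reduced pressure responses with increased release blinking.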